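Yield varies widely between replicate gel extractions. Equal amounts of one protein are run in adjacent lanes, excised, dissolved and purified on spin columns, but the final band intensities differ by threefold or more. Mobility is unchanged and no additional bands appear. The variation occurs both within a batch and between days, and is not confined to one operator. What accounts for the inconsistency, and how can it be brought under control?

The likeliest cause is the column step, especially with silica DNA columns, which can bind protein but fail to release it. Incomplete dissolution and uneven excision come next.

For agarose dissolved in NaI, add fresh 1% DTT before heating and keep heating brief and uniform. Oxidation may crosslink the protein, and DTT at elution is too late. Compare slices with and without it.

Split one pooled, dissolved sample across four columns, then run the input, desalted flow-throughs and eluates on a gel.

1. If the eluates vary, suspect binding, elution or clogging. Standardise buffer, temperature and spin time, and try warm 1% SDS for elution. Rinse silica with absolute ethanol, since 70% washes protein off.
2. If they agree, look upstream. Weigh slices, scale the buffer to match, dissolve completely and load warm so that agarose cannot reset.
3. If variation persists, cut equal slices against a stained guide lane, leaving the sample unfixed.

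Should the columns remain erratic, use electroelution, or soak crushed slices overnight in buffer with 0.1% SDS and filter.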